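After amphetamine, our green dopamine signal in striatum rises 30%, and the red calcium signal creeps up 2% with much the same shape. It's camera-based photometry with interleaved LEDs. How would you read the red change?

I'd treat the 2% as green sensor leaking into the red channel until shown otherwise. A small copy with the same shape is what crosstalk looks like, although amphetamine can also change striatal calcium.

Check these in order:

1. Look for timing overlap. The green sensor's emission tail reaches the red channel, so any blue light during a red exposure carries dopamine signal. Turn the blue LED off briefly at baseline and at the drug plateau. If the red rise disappears in those segments, add a few milliseconds of dark time and illuminate only while all camera rows are exposing. Blue light can also photoswitch jRGECO1a, so confirm with the next test.
2. Record an animal expressing only the green sensor at identical settings. A similar red rise in raw counts confirms an artifact. If it persists with blue off, check the yellow LED's excitation filter for leakage. Phosphor 565 nm LEDs also emit near 425 nm, which can get through a narrow bandpass and excite the green sensor. If your red frames are collected through a multiband emitter alone, add a 450 nm longpass to that LED and repeat. Many sensors respond weakly to their ligand under violet light, so this may not explain the whole rise.
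3. If that control is clean, try a static red protein such as mCherry, since blood volume and oxygenation changes can easily produce 2%.

Meanwhile, plot red against green in background-subtracted counts. The same slope for spontaneous transients and the slow drug rise supports leakage. Correct using the coefficient from the green-only control, because regressing your experimental channels against each other also removes real shared biology.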